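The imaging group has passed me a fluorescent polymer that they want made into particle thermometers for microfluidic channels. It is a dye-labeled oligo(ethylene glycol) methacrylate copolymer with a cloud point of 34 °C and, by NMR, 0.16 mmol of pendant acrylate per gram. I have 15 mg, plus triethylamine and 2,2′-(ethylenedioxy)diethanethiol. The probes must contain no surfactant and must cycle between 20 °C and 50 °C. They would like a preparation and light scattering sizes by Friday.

I should put polymer, dithiol and amine into one tetrahydrofuran (THF) solution and drip it into hot water. Precipitating them together probably encloses the reagents where the acrylates are. Warming everything in water would be easier, but it can yield convincingly small aggregates with too few bonds to hold them together. Those thermometers would dissolve on their first trip to 20 °C.

First comes the arithmetic. Matching thiols to acrylates takes 0.5 × 0.015 g × 0.16 mmol/g, which is 1.2 µmol of dithiol, or about 0.22 mg.

Next I will bring 90 mL of deionized water to 70 °C, so that the reactive mixture never has to wait. The flask will stay vented in the hood because THF boils at 66 °C. I will keep the imaging group's saline out of this stage, since salt makes the particles form larger.

The polymer then goes into 30 mL of THF, followed by 0.22 mL of dithiol stock at 1 mg/mL in THF and a catalytic amount of triethylamine. I will start dripping straight away, stirring hard, and leave the flask at 70 °C for two hours. Evaporating the THF should take roughly an hour.

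For Friday I need diameter and scattered intensity hot, at 20 °C, and hot again, after checking that the laser does not excite the dye. Swelling followed by contraction means I have a network. A signal that sinks to about background means loose chains, in which case I will repeat the NMR and adjust the dithiol and catalyst, judging each attempt cold. I will also request cryogenic electron microscopy to see whether the objects are clusters.

The recipe rests on just one copolymer, and the trapping explanation has not been measured directly. My labeled version may need different loadings, which the temperature cycle will reveal.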